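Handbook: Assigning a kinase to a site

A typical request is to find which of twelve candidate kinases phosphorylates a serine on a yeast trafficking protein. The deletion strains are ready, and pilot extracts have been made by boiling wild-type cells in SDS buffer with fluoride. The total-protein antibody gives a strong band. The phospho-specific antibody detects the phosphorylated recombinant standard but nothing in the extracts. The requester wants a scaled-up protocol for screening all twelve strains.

1. Compare the boiled extraction with unheated glass-bead lysis before screening. Heating cells in SDS can abolish a phospho signal despite inhibitors, while sparing total protein. Scaling up may repeat that loss, and your standard bypasses it.
2. Divide one wild-type culture, pellet at 4°C, and freeze in liquid nitrogen, so both samples start alike.
3. Boil one pellet as before. Bead-beat the other in cold Triton buffer with fluoride, EDTA, and protease inhibitors for three one-minute rounds, cooling between them to limit enzyme activity.
4. Add loading buffer to the bead extract and heat only half at 95°C for five minutes. This tests heating separately.
5. Blot 50 µg of each preparation together and compare phospho-to-total ratios, which correct for yield.
6. Require any recovered band to vanish in a viable site mutant, since a cross-reacting band would implicate the wrong kinase.
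7. Screen with whichever preparation works best, because a blank deletion lane needs a positive wild type. Evidence for this loss comes from one site, so let your comparison decide.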